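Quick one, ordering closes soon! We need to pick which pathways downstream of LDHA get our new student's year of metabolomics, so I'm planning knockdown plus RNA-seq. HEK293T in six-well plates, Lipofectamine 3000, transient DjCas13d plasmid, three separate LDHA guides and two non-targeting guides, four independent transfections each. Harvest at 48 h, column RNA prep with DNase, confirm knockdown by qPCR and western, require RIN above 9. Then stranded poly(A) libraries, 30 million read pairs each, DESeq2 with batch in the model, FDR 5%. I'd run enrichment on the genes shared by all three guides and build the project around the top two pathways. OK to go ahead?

Since a year's work rests on this list, let's ask what besides LDHA loss could make all three guides agree. Sequence-specific off-targets should differ between guides, so the intersection handles those. The non-targeting controls cover transfection stress and Cas13 expression. Residual LDHA protein and LDHB could soften the phenotype at 48 hours, but the western will reveal poor depletion, and the main cost would be sensitivity.

The harder issue is that Cas13, once it binds its target, can also cut bystander RNAs. This collateral activity tends to grow with target abundance and enzyme level. LDHA is a very abundant transcript, and plasmid transfection in HEK293T gives very high enzyme expression. DjCas13d may be cleaner than some relatives, but labs report conflicting results on how much bystander damage it causes, so we can't assume it stays clean under this combination. Every effective LDHA guide would activate the nuclease, while the non-targeting guides would leave it inactive. Collateral damage and the resulting stress response would therefore pass straight through our three-guide filter.

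Would our checks catch it? The qPCR and western would look good either way. A RIN above 9 excludes severe ribosomal RNA breakdown, but it can miss substantial messenger RNA loss, and DESeq2 normalization would hide a broad decline while reporting uneven losses as regulation. We could end up with translation, stress or apparent mitochondrial pathways on top, all of them believable consequences of disturbing lactate metabolism.

I think this risk is serious enough to change the order, although I can't say how large the artefact would be. Let's make one change and replace Cas13d with CRISPRi, using dCas9-KRAB, three LDHA promoter guides and two non-targeting guides, harvested once the western shows protein depletion. That removes the target-activated RNase, so we can keep the sequencing and analysis as planned and have much better grounds for choosing the student's pathways.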